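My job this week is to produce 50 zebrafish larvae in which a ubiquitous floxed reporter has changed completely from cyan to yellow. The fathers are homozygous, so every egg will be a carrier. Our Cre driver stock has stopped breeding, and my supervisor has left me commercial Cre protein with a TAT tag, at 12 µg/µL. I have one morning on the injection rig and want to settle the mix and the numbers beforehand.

My instinct is to go gently with an enzyme that cuts DNA, but a cautious 100 pg would waste the morning. Unlike mRNA, the protein has no way of making more Cre after injection. It takes about 1 ng, and even 0.5 ng leaves most larvae patchy. Clear harm is expected around 10 ng, although its onset below that is uncertain.

So I will dilute 1 µL of stock with 11 µL of ultrapure water, fresh and on ice, and put 1 nL of this 1 µg/µL mix into the cell of each zygote. If I must err, it will be towards 2 ng.

About two in three should end up healthy and wholly switched. Fifty divided by 0.65 is 77, so I will inject 100 and set aside further eggs as untouched and mock-injected controls.

On day four, only evenly yellow larvae with no cyan will count. My lot could be weaker or stronger than usual. Widespread mosaicism in healthy fish will mean doubling the dose, while excess deaths or malformations will mean cutting it.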